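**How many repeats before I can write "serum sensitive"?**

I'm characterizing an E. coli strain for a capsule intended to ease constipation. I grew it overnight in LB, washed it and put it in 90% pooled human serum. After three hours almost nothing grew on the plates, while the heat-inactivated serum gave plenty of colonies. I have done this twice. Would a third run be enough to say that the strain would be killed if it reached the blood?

**Best answer**

Another identical run would only confirm how LB-grown cells behave. Serum sensitivity depends on prior growth conditions, and the same strain can go from dying to multiplying when it is raised in glucose minimal medium.

Wash your starter and dilute it 1:100 into both LB and M9 salts containing 0.4% glucose, 2 mM MgSO₄ and 0.1 mM CaCl₂. Leave out iron, yeast extract and casamino acids. Treat sensitive and resistant controls identically. Harvest at matching growth phases, wash twice, and go straight into your serum assay with no recovery in broth.

For each culture, calculate F = CFU(t)/CFU(0) at one and three hours. Anything above one means replication, so don't cap it. Repeat on separate days, report both media, and base your claim on the highest survival in normal serum.

If you can, also test bacteria washed directly from the feces of germ-free mice colonized with your strain, without culturing them. Such cells appear to behave like M9 cultures, but that evidence is narrow, so this check matters most if your media disagree.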